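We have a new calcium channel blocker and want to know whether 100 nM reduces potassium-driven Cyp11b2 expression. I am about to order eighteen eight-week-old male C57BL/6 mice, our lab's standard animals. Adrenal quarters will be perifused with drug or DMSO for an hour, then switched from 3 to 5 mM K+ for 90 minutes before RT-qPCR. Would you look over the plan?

Ordering males is the usual way to avoid estrous variation, but here it may leave your blocker with nothing to block. Expect male fragments to remain around 1.0-fold after that switch, while female fragments reach about twofold. Make the order eighteen females.

Assign six each to DMSO, your blocker and 10 nM tacrolimus, which should eliminate the rise. Put them on chow with less than 0.02% potassium overnight. That presumably lowers starting expression, though whether you need it is unknown.

Perifuse at 0.15 mL/min and 37°C with carbogen-gassed medium, allowing 30 minutes at 3 mM before your hour of pretreatment. Keep the treatment flowing while one gland receives 5 mM and the same mouse's other gland stays at 3 mM. Compare groups using ΔΔCt, the stimulated gland's reference-normalized Ct minus its partner's.

Make sure DMSO gives about −1 before judging the drug. If it does not, verify sex and feeding before strengthening the stimulus. Males have been little examined, so if you need them later, first find a stimulus that works, with females running in parallel.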